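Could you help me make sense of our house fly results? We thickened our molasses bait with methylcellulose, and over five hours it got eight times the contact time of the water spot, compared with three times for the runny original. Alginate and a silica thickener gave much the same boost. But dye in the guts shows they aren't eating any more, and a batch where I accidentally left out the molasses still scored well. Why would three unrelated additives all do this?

My best bet is that the flies are responding to the blob itself. All three thickeners hold liquid in a moist, raised lump that flies may visit regardless of food value, whereas a runny spot spreads or soaks in and can dry well before five hours are up. Your water spot probably sets the baseline too low, which would explain the batch without molasses. Flies can linger on a moist gel while extracting very little, so the gut dye needn't rise.

The next possibility is footing. Flies can stand on a gel but tend to feed from the edge of a liquid, so more resting gets scored as contact. Less likely, they are getting slightly stuck, in which case you should see leg tugging and heavy grooming afterwards.

If you have video, split the scores by hour and look at raw seconds, since a falling water score inflates the ratio. An advantage that grows as the thin spots dry points to moisture. One that is present from the start suggests footing or stickiness if visits are longer, or appearance or odour if there are more arrivals. Weighing spare spots hourly will show when each dries out.

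Next, pair each thickened bait directly with the same gel minus molasses, and separately pair that blank with water, with positions rotated across at least six cages per pairing. Provide separate drinking water before and during the test. If the blank beats water and the bait barely beats the blank, the gel explains most of your score.

To find out why, run water, thickened water, runny molasses and thickened molasses in identical shallow caps. Put the liquids on saturated cotton, keep everything moist, and cover each with the same mesh touching the surface to equalise footing and limit sticking. If the boost disappears, it was physical, and repeating without the mesh will show whether the surface contributes. If it persists, check anything the thickened batches share, such as a preservative or mixing container.

For now, rank baits by intake if you plan to use a stomach poison, and try less thickener, because house flies take up liquids most easily. The extra contact could still be valuable with a contact insecticide.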